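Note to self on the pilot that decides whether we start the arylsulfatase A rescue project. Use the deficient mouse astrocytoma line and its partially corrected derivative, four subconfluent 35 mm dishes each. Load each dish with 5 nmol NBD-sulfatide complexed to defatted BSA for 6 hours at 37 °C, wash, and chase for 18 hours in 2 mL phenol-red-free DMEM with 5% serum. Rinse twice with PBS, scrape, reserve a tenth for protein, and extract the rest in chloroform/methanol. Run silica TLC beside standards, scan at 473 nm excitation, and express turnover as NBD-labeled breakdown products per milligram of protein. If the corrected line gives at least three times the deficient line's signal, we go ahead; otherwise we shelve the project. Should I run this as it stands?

We need the products on the plate to represent what the cells made, so let us follow the label. Defatted BSA delivers the lipid, and a day allows reasonable time for it to reach lysosomes. Excitation at 473 nm suits NBD, and TLC separates substrate from products. Counting all breakdown products also covers conversion beyond galactosylceramide. Serum could contribute some sulfatase, but arylsulfatase A works poorly at the medium's neutral pH, so extracellular cleavage is an unlikely explanation for much signal.

Serum also contains albumin and lipoproteins, however, and albumin carries NBD lipids out of membranes as well as into them. At a typical 25 g/L albumin in serum, our 2 mL chase contains 2.5 mg, or about 38 nmol, against at most 5 nmol of label. For 18 hours, products that reach the cell surface will meet an excess of acceptor. We then discard that medium and measure only what stayed behind. How much escapes depends partly on the probe's acyl chain, but it could be substantial.

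Would the loss cancel between lines? It would if both lost the same fraction and stayed well above background, but we know neither. Product still inside lysosomes is sheltered while product that has moved onward is extractable, and lipid storage can alter that traffic. Even equal losses could leave bands too faint for a reliable ratio. With only partial correction and a hard threefold cutoff, we risk shelving a working rescue, and neither four dishes nor protein normalization would expose the problem. Dropping the serum would introduce starvation, whereas keeping the medium costs only extra extractions and lanes.

I am confident that this warrants a change, though we cannot predict that the original would fail. We should save each dish's loading medium, chase medium and washes, extract and run them beside the cells, and apply the threefold rule to the summed products per milligram of protein. We should also carry probe through the same media without cells, so we can subtract that background.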